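When you expand human NK cells on irradiated K562-CD137L-CD86 feeders with IL-15 and IL-21 for transfer into mice, it is natural to supply cytokines until harvest, because NK cells depend on them. However, about ten million such cells, injected intravenously into female NOG-IL-15 transgenic mice, cause transient weight loss at 24–48 hours. Irradiating the mice worsens the loss, and with some donors it is drastic. Why donors differ is unknown.

The loss depends on the cells coming straight from stimulating culture. Washing them and resting them without cytokines prevents it, even in irradiated mice. Rested cells reach equal or higher numbers in blood and spleen and keep their antibody-dependent antitumour activity. Their CD69 falls, while CD16, NKp46, NKG2D and CD38 persist.

Unrested cells produce human interferon-gamma in plasma, whereas rested cells leave it undetectable. Interferon-gamma is a possible but unproven explanation for the weight loss, and it may only be a marker of activation. How much of the benefit comes from the wash itself isn't established, so both wash and rest the cells.

1. Irradiate the mice four days before transfer. A dose of 0.9 Gy works for NOG-IL-15 mice. A less certain point is that 1.5 Gy, which NSG-IL-15 mice tolerate, is too toxic for NOG-IL-15 mice.
2. Wash the cells and culture them without any cytokines, including IL-15, for the final 2–4 days. Start with two days, and rest every donor's cells equally.
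3. Inject ten million viable cells per mouse, and watch each donor's group closely for weight loss at 24–48 hours.

Resting is also the place to start in similar systems, but don't assume the same result in NSG-IL-15 mice, which have much less IL-15, in males, in hosts without human IL-15 or with other expansion methods. It isn't established that resting makes every donor's cells tolerable. Unrested cells remain reasonable when your experiment needs freshly activated cells, particularly with a donor you know is well tolerated or with non-irradiated mice, which still lose weight but less of it.

Results differ between labs, so check the effect on your own material. Two days before harvest, split one culture, ideally from a poorly tolerated donor, wash both halves and return cytokines to only one, then inject equal viable doses and follow weight and blood engraftment alongside irradiation-only controls. Unless that check shows that resting fails in your hands, withdraw all cytokines for the final 2–4 days instead of supplying them until harvest.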